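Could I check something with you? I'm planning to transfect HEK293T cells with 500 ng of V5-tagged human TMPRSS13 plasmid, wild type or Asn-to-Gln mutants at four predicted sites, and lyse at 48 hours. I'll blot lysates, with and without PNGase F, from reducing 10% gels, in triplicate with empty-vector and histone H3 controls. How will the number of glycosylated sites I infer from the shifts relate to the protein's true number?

I'd expect them to match. Each occupied site adds roughly 2–3 kDa, so removing it should give a small downward shift on a well-run 10% gel, and PNGase F should erase the difference from wild type.

Could overexpression create glycosylation that the native protein lacks? Attachment depends on an accessible Asn-X-Ser/Thr sequence entering the endoplasmic reticulum, and HEK293T cells use the normal human machinery. Making more protein changes neither its sequence nor its membrane orientation. If anything, heavy expression leaves some copies underglycosylated, while glycan processing varies between cell types.

So your count should reflect the true number of N-glycosylated sites, which is four if all four mutants shift.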